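In single-band resting-state fMRI, ICA-AROMA's randomness does not wash out across a cohort. Rerunning identical data changes QC-FC, the correlation across participants between head motion and connectivity, along with its distance dependence and the accuracy of behavioural prediction. Treating one run's result as a fixed property of the pipeline is therefore unsafe. Adding DiCER widens the spread: five iterations can roughly double the range of mean QC-FC, flip its sign between runs, and leave prediction accuracy varying between reruns by as much as the typical gain from switching pipelines.

A workable approach is to hold preprocessing and participant exclusions fixed and run ICA-AROMA about ten times with different random starts. Carry each run separately through every later step, including nuisance regression, any global signal regression or DiCER, filtering and connectivity estimation. For each run, correlate every edge with mean framewise displacement across participants, then compute mean QC-FC, its distance dependence and any behavioural predictions. Report the mean, minimum and maximum across runs. Ten is a starting value and costs roughly ten times the computation. Repetition exposes the spread without making any single run more stable.

The variation arises because ICA converges on different components from different starting points, which shifts cohort-level metrics even without DiCER. Fixing the seed merely reproduces one of those solutions. Why DiCER widens the spread is unknown: it might magnify differences from ICA or add variation of its own. Repeating everything from ICA onward captures the spread either way.

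If your setup differs, run the pipeline three times, confirm that the decompositions differ, and extend to about ten unless the spread is far below the difference you care about, in which case simply report it. Also run DiCER twice on one saved ICA-AROMA output: identical results point to ICA as the source, while different results mean DiCER needs repeating even in pipelines without ICA.

This behaviour occurs with non-aggressive ICA-AROMA in short, single-band 3T resting scans of healthy participants, even in large cohorts. Variability is lower, though still present, when only motion, white matter and CSF regression follows. Global signal regression also increases the variability of distance dependence, so amplification is not unique to DiCER. For ICA-FIX, aggressive ICA-AROMA, multiband or longer scans, task data and clinical cohorts, treat stability as unknown until measured.

By default, repeat the whole pipeline from ICA-AROMA onward about ten times and report the mean and range of every outcome.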